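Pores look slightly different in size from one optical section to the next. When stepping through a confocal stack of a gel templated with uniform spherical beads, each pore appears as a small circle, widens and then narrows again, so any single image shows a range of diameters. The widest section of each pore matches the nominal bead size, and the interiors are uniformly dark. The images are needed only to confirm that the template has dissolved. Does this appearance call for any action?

No action is needed. An optical section cuts each sphere at a different height, so the circles grow and shrink as you step through, and their widest diameter matches the bead, just as you see.

If the beads were fluorescent, or the dye is in the pore fluid, interpret the darkness accordingly: it shows loss of labelled beads, but exclusion of dye from the pores. If only the gel is labelled, intact unlabelled beads would also look dark, so confirm dissolution with a quick transmitted light look for refractile beads, then carry on.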